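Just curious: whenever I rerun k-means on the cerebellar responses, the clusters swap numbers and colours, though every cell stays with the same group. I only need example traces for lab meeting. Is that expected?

Yes, that's expected, and nothing is wrong. K-means starts from randomly chosen centres, so the numbers it gives the groups are arbitrary, and your plotting colours follow those numbers. Getting the same membership each time shows that the solution is stable across starts.

To keep the slides consistent:

- Set the seed just before clustering, with rng(1) in MATLAB or random_state=0 in scikit-learn's KMeans, and save the labels for plotting.
- If you might add cells later, renumber the clusters by something meaningful, such as the peak time of the mean response, since a fixed seed won't preserve the order once the data change.

For the examples, take the two or three cells closest to each centroid and plot them over their cluster's mean. That gives you representative traces and an easy answer when someone asks how you picked them.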